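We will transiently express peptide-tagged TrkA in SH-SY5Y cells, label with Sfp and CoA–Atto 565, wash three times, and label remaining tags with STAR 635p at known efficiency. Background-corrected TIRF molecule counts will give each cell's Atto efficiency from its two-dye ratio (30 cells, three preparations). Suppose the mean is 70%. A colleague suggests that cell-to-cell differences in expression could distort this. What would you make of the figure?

Your colleague is right that transient expression varies widely, but the tag number cancels within each cell. With N tags, Atto efficiency e and STAR efficiency s, you count Ne Atto molecules and N(1 − e)s STAR molecules. Their ratio depends only on the efficiencies, so a tenfold difference in expression changes the precision without changing the expected ratio.

Expression could matter indirectly if receptors depleted the reagent or spots overlapped. Depletion is implausible, since CoA dye at typical concentrations vastly outnumbers surface tags. Overlap would undercount the more abundant Atto spots, but pulling a true 80% down to 70% would require losing roughly 40% of them relative to STAR. That much crowding should be obvious in cells chosen for single-molecule counting. Plotting efficiency against spot density would check this with the data you already collect.

Fresh TrkA reaching the surface between reactions could also inflate the STAR count. The same ten-point shift would need new tags equal to roughly 14% of the original pool, so with prompt sequential labelling I would expect a smaller effect.

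I would accept the figure: about 70% of accessible surface tags carry detectable Atto 565 under your conditions. Differences in expression do not undermine it.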